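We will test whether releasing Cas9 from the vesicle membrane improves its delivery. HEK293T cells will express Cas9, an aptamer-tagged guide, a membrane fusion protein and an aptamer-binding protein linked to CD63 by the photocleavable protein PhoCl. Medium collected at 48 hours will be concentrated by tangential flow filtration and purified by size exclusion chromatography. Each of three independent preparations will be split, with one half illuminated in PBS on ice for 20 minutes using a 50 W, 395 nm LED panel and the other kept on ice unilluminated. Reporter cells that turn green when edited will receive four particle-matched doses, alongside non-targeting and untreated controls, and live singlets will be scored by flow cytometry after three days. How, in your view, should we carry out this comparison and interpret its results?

The aptamer-binding protein captures the guide and its bound Cas9, while CD63 carries the complex into vesicles. That tether helps loading but can hold Cas9 at the membrane after fusion. Violet light breaks the PhoCl backbone, allowing the fragments to separate and freeing the cargo inside the vesicle.

Illuminating after purification is therefore a sound comparison, because both halves start with the same cargo and fusion protein. Light damage is unlikely to matter much. Ordinary proteins and RNA absorb very little at 395 nm, PBS lacks the photosensitisers in culture medium, and ice limits heating. Any modest damage would also tend to reduce editing, so it would not explain a gain.

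Carry out the experiment as planned, keeping lamp distance and sample depth constant and shielding the unilluminated half. Blot an aliquot of each half for the CD63 fusion to see how much was cleaved. Set the green gate using untreated and non-targeting controls, plot percentage green against particle dose, and compare the halves as pairs, with the three preparations as replicates. Give most weight to doses below saturation.

Consistently greater editing after illumination, or equal editing with fewer particles, would show that release improves functional Cas9 delivery. Overlapping curves despite efficient cleavage would suggest that tethering is not limiting under these conditions.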